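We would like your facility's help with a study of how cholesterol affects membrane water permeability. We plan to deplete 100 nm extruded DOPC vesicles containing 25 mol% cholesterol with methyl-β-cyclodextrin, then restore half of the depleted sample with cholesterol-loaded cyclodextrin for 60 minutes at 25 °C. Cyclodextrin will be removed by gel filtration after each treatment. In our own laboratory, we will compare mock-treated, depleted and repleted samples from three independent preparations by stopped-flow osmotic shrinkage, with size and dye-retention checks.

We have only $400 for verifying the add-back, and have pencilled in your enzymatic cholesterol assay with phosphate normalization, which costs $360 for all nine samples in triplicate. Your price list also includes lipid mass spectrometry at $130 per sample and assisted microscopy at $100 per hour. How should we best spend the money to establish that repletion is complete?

Complete repletion means that the bilayers have regained the cholesterol-to-phospholipid ratio of the mock samples, about one to three. Our enzymatic assay measures all the cholesterol in the tube, so I need to consider whether any could reach us outside a bilayer.

Soluble cholesterol-cyclodextrin complexes are much smaller than your vesicles, and gel filtration should remove them. However, diluting a loaded complex weakens its ability to keep cholesterol dissolved. Some could precipitate during the incubation or on the column, and small crystals could emerge with the vesicles in the void volume. We would then count them as restored cholesterol. Your size checks might catch large particles, but could miss a modest amount near the vesicle size.

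Cyclodextrin can also extract some DOPC, and vesicles will be lost on each column. Phosphate normalization handles both, provided your buffer is phosphate-free. Overshooting 25 mol% is possible, but the assay would show it. I am not worried about cholesterol remaining in the outer leaflet, since it crosses a fluid DOPC bilayer far faster than your hour of incubation.

Would the other services do better? Mass spectrometry would cover only three samples for $390, sacrificing replication, and solvent extraction would combine crystalline and membrane cholesterol just the same. Microscopy might reveal large crystals, but cannot give the composition of 100 nm vesicles. The more useful test is to see whether cholesterol comes through your procedure when there are no vesicles to carry it.

I would therefore spend the $360 as planned, and use the remaining $40, at the same rate per sample, on one vesicle-free blank. Take loaded cyclodextrin through the identical dilution, incubation and column, and send us the fractions where vesicles normally elute. With no membranes to accept cholesterol, this should be a demanding test for precipitation. If the blank is negligible and each repleted sample matches its mock within assay precision, I would be reasonably confident that repletion is complete. If the blank contains appreciable cholesterol, matching totals would not establish it.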